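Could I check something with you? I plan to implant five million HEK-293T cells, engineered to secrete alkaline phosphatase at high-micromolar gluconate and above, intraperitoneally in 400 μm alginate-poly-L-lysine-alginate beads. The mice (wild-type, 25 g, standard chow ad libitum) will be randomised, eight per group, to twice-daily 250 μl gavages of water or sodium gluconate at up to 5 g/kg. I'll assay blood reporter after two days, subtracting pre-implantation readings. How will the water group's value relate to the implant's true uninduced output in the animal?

Let's start with what the cells see in a water-gavaged mouse, because no added gluconate doesn't mean none at all. Mice make some through normal metabolism, chow may contribute a little, and a molecule this small crosses the capsule freely. Could that partly switch our implant on? We would need sustained high-micromolar levels in peritoneal fluid, which largely follows plasma. Background plasma gluconate is roughly in the low-micromolar range, probably ten or more times below that threshold. Dietary gluconate is also partly fermented in the gut, and what is absorbed is metabolised or excreted, so ordinary feeding is unlikely to close the gap. For scale, our top dose delivers 125 mg in a single bolus.

Next, let's look at the subtraction. The pre-implantation reading captures the mouse's own phosphatase activity and the assay background. It contains nothing from the implant, so subtracting it preserves the promoter leak we want to measure. Implantation and gavage could shift host phosphatase, and that would matter if the shift rivalled the leak. However, the usual secreted reporter is a heat-stable placental enzyme, and the standard assay, with heating at 65 °C and homoarginine, suppresses most host activity. A change in the small remainder is unlikely to compete with the output of five million cells.

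So we can take the baseline-subtracted water value as a good estimate of the implant's true uninduced output, expressed as reporter accumulated in blood by day two. We should expect a low signal, mainly from promoter leak, with no appreciable induction by endogenous or dietary gluconate. It is the right comparator for the gluconate groups as planned.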